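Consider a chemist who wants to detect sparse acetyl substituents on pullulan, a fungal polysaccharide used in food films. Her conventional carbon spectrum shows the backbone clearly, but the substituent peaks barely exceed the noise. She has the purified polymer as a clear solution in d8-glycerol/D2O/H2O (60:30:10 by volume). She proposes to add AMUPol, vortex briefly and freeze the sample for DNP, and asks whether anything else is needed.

Her procedure is sound. Simple mixing can fail with intact mycelium, where densely packed walls apparently keep the radical away unless the material is ground in the solution. This pullulan is dissolved, so the radical already has access to its chains and grinding would add nothing.

She should add AMUPol to 10 mM, vortex until it dissolves, fill a sapphire rotor and cool it to about 100 K. The routine microwave on/off intensity ratio, measured on the polymer's anomeric peaks, then gives the enhancement, and acquisition can proceed.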